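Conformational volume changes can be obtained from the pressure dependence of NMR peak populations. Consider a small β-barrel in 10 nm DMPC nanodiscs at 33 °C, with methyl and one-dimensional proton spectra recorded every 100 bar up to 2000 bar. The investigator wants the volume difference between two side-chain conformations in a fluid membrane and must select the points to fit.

The fitting window must end before the loaded discs begin to gel. Protein-free behavior suggests a midpoint of 60 × (33 − 25) = 480 bar, but that cutoff would discard useful data. An embedded barrel can add 600–650 bar, equivalent to roughly 10 °C of warming, giving about 1100 bar. Because this offset rests on one system, locate the sample's own acyl-chain intensity inflection and fit only points below the onset of that drop. Even beyond it, simulations suggest that the two lipid shells nearest the protein remain largely disordered.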